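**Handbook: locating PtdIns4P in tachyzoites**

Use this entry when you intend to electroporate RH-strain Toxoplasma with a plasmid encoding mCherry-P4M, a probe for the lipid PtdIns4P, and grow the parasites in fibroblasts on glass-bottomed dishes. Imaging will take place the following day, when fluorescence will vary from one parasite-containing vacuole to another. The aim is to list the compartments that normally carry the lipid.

Most people start with the brightest vacuoles, because they photograph best. In cultured RH tachyzoites, however, high P4M levels often generate an apical clump of small vesicles, which the probe then lights up.

1. Stain one dish for GRA3 at 24 hours. This protein is cargo of the secretory dense granules and collects in the clumps.
2. Pick about 50 bright, 50 dim and 50 untransfected vacuoles. The last group supplies your baseline, normally 1–2%.
3. Count clumps in the GRA3 channel, because mCherry cannot reveal them in parasites lacking the probe.
4. Do this even if the culture thrives, since growth with P4M looks normal for a week.
5. If every group is at baseline, keep the probe. Compare any spot with the Golgi marker TgSORTLR to see whether it is the Golgi.
6. If clumps increase with fluorescence, leave the spot off your list. Use dim cells or GOLPH3, a weaker binder that disturbs cargo only in rare, very bright cells.
7. Repeat the stain after switching. No fixed threshold defines "dim", so accept the brightness range where GRA3 matches untransfected parasites.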